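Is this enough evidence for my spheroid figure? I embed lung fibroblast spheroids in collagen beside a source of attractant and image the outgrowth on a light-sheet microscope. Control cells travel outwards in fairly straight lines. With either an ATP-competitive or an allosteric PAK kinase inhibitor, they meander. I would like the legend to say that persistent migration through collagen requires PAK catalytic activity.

Best answer: Matching two inhibitor classes is standard, but it misses what they share. Both leave inactive PAK, which in fibroblasts may scaffold excess PI3K signalling. Evidence is mixed and may not extend to collagen, so check phospho-AKT and cortactin rings or spreading yourself.

Then compare vehicle, PAK inhibitor, 10 µM LY294002 and both, with and without the gradient, verifying that both targets are inhibited. Provided LY294002 alone spares gradient-induced persistence, a remaining defect with both drugs supports your legend. Recovery means catalysis is dispensable for that response while PI3K is inhibited.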